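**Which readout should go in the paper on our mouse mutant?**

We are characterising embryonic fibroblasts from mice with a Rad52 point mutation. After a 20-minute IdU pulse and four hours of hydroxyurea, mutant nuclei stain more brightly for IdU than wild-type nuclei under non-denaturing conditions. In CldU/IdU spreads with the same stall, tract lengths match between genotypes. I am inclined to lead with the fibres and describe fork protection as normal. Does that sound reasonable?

**Best answer**

Digest permeabilised cells with S1 nuclease before you spread them. Your bright nuclei suggest that nascent DNA has become single-stranded, as it would if one strand of a reversed arm were degraded. The remaining labelled strand keeps the fibre looking full length until S1 removes it.

After the stall, extract the attached cells for 5–10 minutes in cytoskeletal buffer containing 0.5% Triton X-100. Wash with PBS and then zinc-containing S1 buffer at pH 4.6. Apply 20 U/mL S1 for half an hour at 37°C, keeping a buffer-only partner for each sample. Wash with S1 buffer and then 0.1% BSA in PBS, and scrape, pellet, lyse and spread.

Test both genotypes with and without 50 µM mirin, alongside unstalled controls. If mutant IdU tracts fall below wild type only after digestion, and mirin corrects both length and nuclear brightness, you have evidence of MRE11-dependent degradation. Use neutral comets to exclude breaks at that time point.

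The fibre precedent rests on one inhibitor in one line, so your allele may behave differently. Test it before calling protection normal.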